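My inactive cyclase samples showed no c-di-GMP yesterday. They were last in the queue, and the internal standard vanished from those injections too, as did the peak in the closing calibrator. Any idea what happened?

The run almost certainly failed before it reached those samples, so they tell you nothing yet about the cyclase. An inactive enzyme cannot remove the internal standard, and the empty closing calibrator points to the instrument. My first guess is that a mobile phase ran low or the pump drew air. Next come loss of spray from a fouled source or exhausted nitrogen, then a blocked autosampler needle. Retention may also have drifted outside the acquisition or divert window.

Find the last good injection and compare its pressure trace with the failed ones. Low or erratic pressure means air or a leak, so refill, purge and check the fittings. High pressure means a blockage, usually cured by changing the guard column or inline filter. If pressure is normal, check the gas supply and error log, then plot internal standard area against injection order. A gradual fade suggests a dirty source that needs cleaning, while a sudden loss suggests a spray or injection fault. If retention was creeping, make fresh mobile phase, wash and re-equilibrate the column, and widen the window.

Then inject a fresh midrange standard, acquiring across the whole gradient. If there is still no peak, infuse it directly. A good infusion signal puts the fault in the LC, injector or divert valve, while no signal puts it in the source or mass spectrometer and is the point to call whoever maintains it. Look at yesterday's vials too, since unpierced septa or too little liquid would settle things quickly.

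Once the standard is back, reinject everything after the last passing QC with a new curve. The extracts should be fine if they stayed capped and cold, and you can freeze them meanwhile. Interleave inactive and active samples, run a QC every eight to ten injections, and divert the early salts to waste. Only call a sample below detection when its internal standard is normal.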